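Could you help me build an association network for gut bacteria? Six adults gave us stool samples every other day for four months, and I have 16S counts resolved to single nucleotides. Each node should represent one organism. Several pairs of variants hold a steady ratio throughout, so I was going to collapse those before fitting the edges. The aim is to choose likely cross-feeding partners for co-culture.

A bacterial genome often carries several 16S copies, usually differing by about 1% or less. Separate organisms can track as steadily as these copies do, so collapsing steady pairs could erase your best candidates.

Before fitting edges, classify both members of every correlated pair and BLAST them against whole genomes of both taxa. Collapse tightly covarying variants that match separate loci in one genome exactly, even if their ratio wanders somewhat. Keep two nodes when each fits its own taxon and matches the other poorly. For unresolved close pairs, fit the network both ways.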